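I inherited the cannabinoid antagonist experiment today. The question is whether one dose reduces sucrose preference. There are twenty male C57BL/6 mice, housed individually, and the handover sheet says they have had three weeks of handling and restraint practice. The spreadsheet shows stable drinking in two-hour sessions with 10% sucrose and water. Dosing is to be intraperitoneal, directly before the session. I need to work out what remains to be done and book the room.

I see no actual injections in their history. That matters, since an unfamiliar one can push water intake up while leaving sucrose alone. If a mouse took 1.8 mL of sucrose and its water went from 0.05 to 0.5 mL, then 100 × sucrose / (sucrose + water) would slide from 97% to 78%. I might call that anhedonia when vehicle could have done it.

I'll get four uninjected sessions, with an empty cage for drip correction, and then start vehicle injections directly before each session. Could I manage with Monday, Wednesday and Friday? Probably not, because water can climb at every spaced injection and look fine in between. I'll inject daily through to dosing, although it isn't settled whether spacing or accumulated experience makes the response fade.

My signal to proceed will be the water column. I'll want three injected days in a row with water and preference within uninjected limits, knowing that cutoff is a judgment call. Those days become my baseline. On drug day I'll keep a vehicle group and inspect both volumes. I'm booking two weeks, with room to extend.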